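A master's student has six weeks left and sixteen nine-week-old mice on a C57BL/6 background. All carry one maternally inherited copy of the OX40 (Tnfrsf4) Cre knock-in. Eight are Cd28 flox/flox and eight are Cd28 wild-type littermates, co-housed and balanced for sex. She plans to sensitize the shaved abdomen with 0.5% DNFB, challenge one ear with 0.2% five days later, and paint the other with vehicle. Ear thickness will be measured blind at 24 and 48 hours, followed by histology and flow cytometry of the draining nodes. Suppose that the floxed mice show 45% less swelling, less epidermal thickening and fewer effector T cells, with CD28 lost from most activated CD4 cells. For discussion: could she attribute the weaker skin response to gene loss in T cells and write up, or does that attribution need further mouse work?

Let's first ask whether the difference would be large enough to trust. If we assume a standard deviation of 25% of control swelling, eight mice per group gives a standard error on the difference of about 12.5 percentage points. A 45% reduction is 3.6 times that, and the scatter would have to exceed about 40% to make it marginal. Blind readings, vehicle ears and agreeing histology add support.

Could the driver itself be responsible? The knock-in disrupts one copy of OX40, a costimulatory receptor, but both groups carry it, so reduced OX40 and any Cre toxicity are matched. Co-housed littermates balanced for sex also take care of the obvious cage and sex effects. Germline deletion would be more serious, because we would lose the conditional nature of the experiment, but that is chiefly a concern with paternal transmission of this driver, and hers is maternal.

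Next we should consider deletion outside T cells. To explain the result, another population would have to express Cre, depend on CD28 and account for much of the lost swelling. Keratinocytes and dendritic cells are not recognized as depending on their own CD28, so stray recombination there should do little. Plasma cells can express it, but a response five days after sensitization is predominantly driven by T cells. Some NK cells express it too, yet we have nothing pointing to them, whereas we would have measured CD28 loss in activated CD4 cells and fewer effectors in the nodes.

Which T cells are responsible is less clear. OX40-Cre also acts in regulatory T cells and some activated CD8 cells, and CD8 cells matter in DNFB responses. Impaired regulatory cells would be expected to increase swelling, so they are a poor explanation for a decrease. A CD8 contribution remains possible, but it falls within the attribution she wants to make.

With those results, I'm confident she can write up without further mouse work. We would state that deleting Cd28 in OX40-Cre-expressing T cells reduces DNFB contact hypersensitivity, which is what her design tests, and she can spend the remaining weeks on analysis and the thesis.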